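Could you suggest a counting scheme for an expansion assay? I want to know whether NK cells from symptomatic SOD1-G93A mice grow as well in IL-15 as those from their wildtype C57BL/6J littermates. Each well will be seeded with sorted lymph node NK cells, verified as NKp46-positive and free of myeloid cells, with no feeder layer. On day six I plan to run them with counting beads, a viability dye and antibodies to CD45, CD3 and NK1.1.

Count live CD45+CD3−NK1.1+ singlets and use the beads to convert them to cells per well. That gate needs checking in symptomatic SOD1-G93A spinal cord, where at least one panel stains more microglia and other myeloid cells for NK1.1 than in wildtype, although labs' results vary. There you would look for myeloid events, remove them using CD45, CX3CR1 and F4/80 rather than CD11b alone, and confirm the remainder with NKp46 or CD49b. Your wells start with verified NK cells and no myeloid cells to miscount, so run the panel you planned.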